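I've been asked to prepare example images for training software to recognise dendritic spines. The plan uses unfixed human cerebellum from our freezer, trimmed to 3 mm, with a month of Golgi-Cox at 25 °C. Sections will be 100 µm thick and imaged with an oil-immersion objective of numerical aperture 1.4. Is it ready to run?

Resolution would be most people's worry, but that objective shows spines well.

What bothers me is holding a specimen warm while its enzymes still work, since delicate structures can vanish before anything preserves them. Nematodes warmed in digestion buffer yield broken RNA, probably because their nucleases get a head start.

My thawed slabs would be digesting themselves while the stain crept inward. I'd get perhaps a quarter of the attainable neurons, and the software would learn from stripped dendrites.

So it isn't ready: this tissue needs impregnating near 0 °C. I'll thaw it just enough to trim, drop it into chilled solution, and keep it dark in ice water for 30 days. I'll replenish the ice throughout and change the solution on days 1, 8, 15, 22 and 28. I'll accept somewhat shorter dendrites in return for many more spines to annotate.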